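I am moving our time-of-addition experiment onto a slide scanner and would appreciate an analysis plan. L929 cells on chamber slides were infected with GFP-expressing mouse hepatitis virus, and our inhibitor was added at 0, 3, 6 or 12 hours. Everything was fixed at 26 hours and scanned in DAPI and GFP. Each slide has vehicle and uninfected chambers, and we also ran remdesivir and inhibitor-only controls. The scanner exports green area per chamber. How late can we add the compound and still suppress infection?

Export the DAPI images as well, because green area alone could give you the wrong time window. In these cells GFP peaks at roughly 20–24 hours, then fades rapidly as they die. By 26 hours, some syncytia may be attached but dark. Vehicle and late-addition chambers are likely to be most affected, while a chamber with delayed infection could be at its brightest. Scanning more area does not remove that bias.

1. Segment nuclei across each chamber, in tiles if necessary. Check that debris filters do not remove large nuclear clumps.
2. Build a GFP mask with a threshold taken from uninfected chambers.
3. Build a separate syncytium mask from DAPI only. This is the essential addition. Merge closely spaced nuclei, for example with SplitOrMergeObjects in CellProfiler, and retain clusters above a size cutoff. Adjust distance and size until you recover hand-outlined syncytia, both green and dark, with almost no detections in equally crowded uninfected regions.
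4. Report nuclei, GFP area, syncytium number and syncytium area per square millimetre. Number alone can fall when syncytia join.
5. Calculate the fraction of nuclei covered by at least one mask. Use DAPI-positive area for all chambers if the scanner cannot resolve clustered nuclei. Validate this combined score against the images.
6. For each infection measure, plot 100 × (vehicle − treated) / (vehicle − uninfected) against addition time, using controls from the same slide.

Next, overlay the masks and measure the proportion of syncytia without GFP at each addition time, since the size of the bias is not established. Remdesivir should lower both infection signals and preserve cell number. Little green with many syncytia suggests advanced infection or quenching, whereas little green with few nuclei suggests toxicity or detachment. Check inhibitor-only chambers for clumping.

Cells washed off during mounting cannot be recovered by this analysis. Before the next run, follow GFP, brightfield and Annexin V in these chambers, and fix at or slightly before the fluorescence peak.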